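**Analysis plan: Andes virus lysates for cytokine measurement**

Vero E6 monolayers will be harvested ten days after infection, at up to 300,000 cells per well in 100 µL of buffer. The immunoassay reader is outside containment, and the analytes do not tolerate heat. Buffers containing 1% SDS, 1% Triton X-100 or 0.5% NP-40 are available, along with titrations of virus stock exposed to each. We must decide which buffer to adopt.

**Basis for selection.** Only outgrowth from treated infected cells will count. Stock titrations and denaturing power will carry no weight, because unheated SDS can inactivate free hantavirus yet leave monolayers infectious. Our candidate is 0.5% NP-40 for 30 minutes at room temperature. Triton can also fail and will not be substituted.

**Procedure.** At least three wells at maximum cell load will receive 100 µL of complete buffer. Lysates will be diluted and concentrated on 100-kDa filters twice, then cultured on fresh cells for nine days and passaged again. Supernatants will be read by immunostained plaque assay, since infected cultures may look healthy.

**Run validity.** Two controls must grow. Saline-treated infected wells, handled identically, will show that virus survives processing. Processed uninfected lysate with a small virus spike will show that retained detergent does not suppress growth.

**Decision rule.** Any positive replicate rejects the buffer. We will calculate no log reduction from outgrowth, because survivors replicate.

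**Limits.** Prior support for NP-40 is thin and bounded by assay sensitivity. A pass will cover only these conditions, subject to biosafety approval.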